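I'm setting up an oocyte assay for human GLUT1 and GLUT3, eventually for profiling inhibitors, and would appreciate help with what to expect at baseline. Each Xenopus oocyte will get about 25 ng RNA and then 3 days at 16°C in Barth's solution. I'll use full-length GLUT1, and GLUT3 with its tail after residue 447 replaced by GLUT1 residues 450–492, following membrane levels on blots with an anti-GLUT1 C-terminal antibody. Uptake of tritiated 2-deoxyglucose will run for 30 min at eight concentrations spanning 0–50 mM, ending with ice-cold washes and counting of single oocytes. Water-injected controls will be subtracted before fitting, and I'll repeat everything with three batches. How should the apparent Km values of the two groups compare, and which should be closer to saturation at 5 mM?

If the fitted constants proved wrong despite clean blanks and good blots, the likeliest cause would be treating 30 minutes of uptake as an initial rate. An oocyte holds roughly 0.5 µL of accessible water, so strong expression could outrun phosphorylation, allow backflux and make both curves partly reflect trapping. Water-injected oocytes transport too slowly to reveal this. However, erasing a severalfold affinity difference would require trapping to dominate in both groups. Some bias is more likely, and a short time course at low and high substrate would show whether the incubation needs shortening.

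The tail swap could also alter GLUT3 kinetics without affecting the blot. Tails can influence turnover and conformational balance, but the sugar-binding site remains that of GLUT3, making a shift all the way to GLUT1 affinity unlikely.

The GLUT3 chimera should therefore have the lower apparent Km, roughly 1–3 mM against roughly 7–12 mM for GLUT1. At 5 mM it should be closer to saturation, running at about 60–85% of its own Vmax, compared with 30–40% for GLUT1. Placing several of the eight concentrations below 5 mM will define its curve properly.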